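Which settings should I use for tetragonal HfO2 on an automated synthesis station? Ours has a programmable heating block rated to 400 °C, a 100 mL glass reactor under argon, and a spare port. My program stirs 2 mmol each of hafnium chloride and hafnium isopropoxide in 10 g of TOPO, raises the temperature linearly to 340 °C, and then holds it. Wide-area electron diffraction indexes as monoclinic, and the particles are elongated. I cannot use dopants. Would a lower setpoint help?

**Best answer:** Move the precursor addition to after the heating step. An automated block takes your mixture through the same intermediate temperatures as a mantle does, and that is probably where monoclinic rods get started. Lowering the setpoint does not avoid this. A very steep ramp might, but nobody has established what rate would be enough.

Program the station to heat only the degassed TOPO and pause once the liquid itself reads 340 °C. Meanwhile, blend both dry precursors in a glovebox and seal them in a glass vessel that fits your spare port. Empty it into the reactor in one go, with fast stirring and argon flowing outward. Shield the reactor and vent it into a hood, because corrosive, flammable vapor can come off suddenly. Begin with a two-hour hold and adjust it using aliquots. If your glassware and seals allow, dosing at 390 °C gives slightly smaller dots that are still tetragonal.

Repeat the diffraction and measure a few hundred particles. Their aspect ratio should be near 1.3. If it is 2 or more, check the liquid temperature during dosing.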